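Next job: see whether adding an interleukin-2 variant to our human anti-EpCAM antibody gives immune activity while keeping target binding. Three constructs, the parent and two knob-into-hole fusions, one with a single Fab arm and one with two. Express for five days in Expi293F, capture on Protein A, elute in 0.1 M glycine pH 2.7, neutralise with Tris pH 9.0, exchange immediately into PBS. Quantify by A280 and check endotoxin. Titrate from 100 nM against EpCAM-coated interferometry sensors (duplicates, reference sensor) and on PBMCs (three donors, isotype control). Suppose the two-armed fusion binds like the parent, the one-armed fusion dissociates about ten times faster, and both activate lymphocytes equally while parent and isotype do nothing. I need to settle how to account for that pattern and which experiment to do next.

Conclusion: the interleukin-2 variant is active in both fusions and leaves EpCAM binding intact in the two-armed format. The one-armed fusion's faster dissociation is most simply explained by lost avidity. Next, flip the interferometry by capturing each antibody and titrating soluble monomeric EpCAM.

Reasons: on a coated sensor, a two-armed antibody can hold on with one Fab while the other releases and rebinds. A single arm cannot, so a tenfold difference is unremarkable. PBMCs essentially lack EpCAM, so their activation reflects the cytokine and should be independent of Fab number. The inactive parent and isotype fit this.

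Damage from the pH 2.7 elution is an unlikely explanation. Exposure was brief and shared by all three constructs, the two-armed fusion binds normally, and both fusions retain equal cytokine activity.

The flipped assay measures each Fab site independently, so all three constructs should give similar kinetics. If they do, take the two-armed fusion forward for its better target retention, and test it in PBMC co-cultures with EpCAM-positive and EpCAM-negative tumour cells.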